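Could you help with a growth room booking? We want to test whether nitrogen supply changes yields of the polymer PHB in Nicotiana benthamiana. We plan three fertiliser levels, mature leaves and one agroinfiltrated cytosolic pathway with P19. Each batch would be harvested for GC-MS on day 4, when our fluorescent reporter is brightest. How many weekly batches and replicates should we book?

Before counting batches, notice that your calendar times one process by another, faster one. Whenever measurement stops before a slow response has developed, a working system gets recorded as a dead one. In chemically stimulated horse blood, for example, the burst of light from white cells peaks much later than reported for several other mammals, for unknown reasons. A recording window borrowed from those species closes while the signal is still climbing.

Your reporter supplies the borrowed window, and the polymer is the late signal. All three fertiliser groups could read blank, leaving you to conclude that nitrogen makes no difference or that the pathway is broken. More replicates would only supply more blanks.

Cytosolic PHB can escape detection throughout the expression peak at days 3–5, probably because it builds up slowly. Book two weeks per batch after infiltration, with about ten biological replicates per fertiliser level, plus pathway-free controls. Mark the patches and infiltrate them all again on day 5, using the same mixtures made from fresh cultures. On day 13, note any damage and freeze about 100 mg per sample. Shorten the booking only if a pilot finds measurable polymer sooner.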